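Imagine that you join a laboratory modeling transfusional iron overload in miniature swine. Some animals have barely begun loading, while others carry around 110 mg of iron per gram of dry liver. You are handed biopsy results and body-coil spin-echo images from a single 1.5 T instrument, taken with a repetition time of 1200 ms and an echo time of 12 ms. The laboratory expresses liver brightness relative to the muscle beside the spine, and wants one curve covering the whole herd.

Before accepting any denominator, ask what it costs. Muscle has scatter of its own, and on a stable instrument that scatter can outweigh whatever the division corrects. You worry about this mainly with short repetition times and iron below about 34 milligrams per gram. There, you would start from the liver reading alone.

Now look at our repetition time. It is 1200 milliseconds. Muscle has had much longer to recover between excitations, which may be why the penalty disappears, though that explanation is untested. At this timing the ratio does as well or slightly better, so we follow the laboratory's custom. The short echo suits us too. At 25 milliseconds, the liver would sink into background at about a third of our highest iron level.

So, open a central slice. Put a box about ten millimeters square on homogeneous liver, away from vessels and artifacts, and put a second on paraspinal muscle. Divide the first mean by the second, and call the answer x.

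Take the natural logarithm of biopsy iron, leave x as it is, and fit ln(iron) = a + bx, perhaps by Passing–Bablok regression. Your line should run downhill. To read off iron for a new scan, calculate exp(a + bx). If animals appear more than once, move to a mixed model, with a random animal effect and a residual variance that varies with signal.

Then come the ordinary checks. Confirm that the ratio earns its place by comparing its residual scatter with that of liver alone over the range you need. Set aside each animal in turn, predict its iron from the others, and plot the percentage disagreement with biopsy. Keep a phantom on the schedule to reveal drift.

Remember that the evidence here is slender, and individual estimates may miss by a quarter to a third. Surface coils, scarred livers and human patients each require their own validation.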